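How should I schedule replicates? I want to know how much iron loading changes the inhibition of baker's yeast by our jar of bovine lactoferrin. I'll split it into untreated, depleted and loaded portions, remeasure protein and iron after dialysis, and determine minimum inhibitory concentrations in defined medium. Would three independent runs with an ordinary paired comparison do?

Best answer: Dilution during dialysis is the obvious concern, but you are remeasuring protein. Comparing preparations by iron status can also mislead when they carry unlisted differences from manufacture. Alpha-1-antitrypsin products, for instance, affect blood cells differently at equal concentrations, probably because purification alters a thiol. With lactoferrin, intact material can be about 16-fold weaker than fragment-rich powder despite ample empty sites.

That confusion requires different starting materials, or a claim extending to them. Your portions all come from one jar, and your question concerns that jar.

Go ahead with three runs on separate days, each with a fresh culture and all three portions. Compare log2 concentrations within runs, report any endpoint beyond your top dose as a bound, and regard a single twofold step as inconclusive.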